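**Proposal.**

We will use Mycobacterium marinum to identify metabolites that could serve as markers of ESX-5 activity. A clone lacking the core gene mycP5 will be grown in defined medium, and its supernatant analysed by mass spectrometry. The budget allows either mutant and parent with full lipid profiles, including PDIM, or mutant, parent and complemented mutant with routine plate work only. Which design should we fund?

**Review.** Both designs rely on a lineage established after a normally fatal change. Establishing such a lineage favours individuals that somehow avoid the penalty, so it may differ from its parent in more than the intended way. Even milder penalties can reshape a culture. After gene editor delivery with polyethylenimine, edited cells can dwindle, probably because neighbours that absorbed less of the toxic reagent outgrow them.

The penalty here is loss of ESX-5, which a permeable outer membrane relieves. Metabolites crossing that membrane more freely could be mistaken for ESX-5 markers, while real signs of poor uptake could vanish.

I recommend the second design. Lipid profiling could give false reassurance, since ESX-5 mutants can be leaky with PDIM intact, whereas the complemented strain separates gene from background. Use the plate allowance to test all three strains in triplicate against discs of 200 µg ampicillin plus 25 µg clavulanic acid, and confirm that complementation restores PE_PGRS secretion. Treat hypersensitivity that persists in the complemented strain as evidence of a secondary defect. Retain only markers that complementation reverses, and describe them as established in that background alone.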